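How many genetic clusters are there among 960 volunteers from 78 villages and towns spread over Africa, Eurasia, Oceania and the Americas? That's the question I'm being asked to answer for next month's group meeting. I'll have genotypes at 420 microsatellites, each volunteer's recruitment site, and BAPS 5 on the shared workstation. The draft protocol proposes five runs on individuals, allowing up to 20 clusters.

Cluster the 78 sites first, and make the individual runs match or beat their best log marginal likelihood. That goes at the top of my protocol. As drafted, it would miss better partitions and might give me only half the clusters, which is how BAPS 5 behaves with a modest ceiling on big global human microsatellite sets.

Ten site runs at K = 30 will supply the target. The comparison is fair because assigning a village assigns everyone in it, provided I leave the volunteers, markers, model and default uniform prior alone.

Then I need to let volunteers move separately, since that can improve on the village grouping. Feeding in the winning site partition as the start lets me stay at K = 30. If the workstation's version won't take a starting partition, I'll try ceilings of 400, 600 and 800, without balking at passing half the sample. I'll plot score against ceiling, because the count rises before the score is good enough. The highest-scoring run that reaches the target is the one I'll present.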